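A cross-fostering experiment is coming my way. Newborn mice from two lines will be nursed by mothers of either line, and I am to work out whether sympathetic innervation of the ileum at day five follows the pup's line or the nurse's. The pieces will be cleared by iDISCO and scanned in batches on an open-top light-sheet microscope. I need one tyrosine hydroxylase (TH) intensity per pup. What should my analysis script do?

Most people would pick the tidy pieces from the overview scan and have the script outline each one whole. But cleared neonatal mouse ileum can look intact while lacking part of its outer wall, myenteric plexus included, and its incoming axon bundles fluoresce intensely. Neither fostering nor a different microscope layout changes what is in the specimen.

The evidence is visual, with no figure for the effect on TH, so I have no correction factor to put in a script. I cannot even assume that damaged pieces will score low per volume, because dim muscle leaves along with the nerves. I need matching anatomy in all four groups.

That means a manual stage. I will build a 3D surface from each stack's autofluorescence and turn it around, looking for exposed submucosal plexus. I will keep only regions where both plexuses are complete, then cut away incoming bundles, mucosa and gut contents.

I will book review time for every pup, and have the script divide summed TH by retained wall volume using only those edited masks.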